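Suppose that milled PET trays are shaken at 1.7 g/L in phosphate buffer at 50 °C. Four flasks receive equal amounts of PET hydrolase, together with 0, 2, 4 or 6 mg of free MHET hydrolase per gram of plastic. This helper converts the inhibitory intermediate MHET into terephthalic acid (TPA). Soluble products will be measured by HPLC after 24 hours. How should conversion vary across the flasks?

Begin by asking when the added component becomes useful. Its job is to clear something that is absent at the outset. Whenever a benefit must wait for accumulation, but a side effect need not, an early measurement gives the side effect extra weight.

In these dilute flasks, a day may produce too little MHET for its removal to matter much. The helper, meanwhile, has had the whole day to get in the way, possibly by covering the PET hydrolase's substrate cleft or occupying the plastic. The mechanism is unconfirmed. A student who sketches a rise at low dose, followed by a fall at excess, may thus overestimate every supplemented flask.

The better expectation is that conversion can decline from the first addition onward, even as TPA purity climbs. Mixtures can lag through 36 hours and show an optimum only around 48, near one helper per three hydrolase molecules. Those figures belong to a particular enzyme pair, and findings elsewhere are mixed, so the prediction needs testing.

Run molar ratios of 0, 1:6, 1:3, 1:2 and 1:1 at fixed PET hydrolase, sampling every 12 hours to 48, or longer if the curves are converging. For conversion, multiply the summed moles of TPA, MHET and the diester BHET by 192.2 g/mol and divide by initial PET mass. Divide each result by the helper-free value at the same hour, and read anything below one as net interference.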